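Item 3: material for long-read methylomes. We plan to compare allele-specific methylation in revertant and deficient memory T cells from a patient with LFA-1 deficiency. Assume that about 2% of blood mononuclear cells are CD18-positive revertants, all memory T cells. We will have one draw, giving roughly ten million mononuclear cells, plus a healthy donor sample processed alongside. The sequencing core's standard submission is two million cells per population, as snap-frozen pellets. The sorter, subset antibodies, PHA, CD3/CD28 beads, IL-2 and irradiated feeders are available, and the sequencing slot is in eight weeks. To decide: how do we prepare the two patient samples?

Two percent of ten million is 200,000 revertant cells, and perhaps 100,000 to 150,000 will remain after sorting. With feeders, IL-2 and eight weeks available, growing them to two million looks easy. But would the expanded cells be equivalent to those drawn from the patient?

Activation and repeated division remodel T cell methylation. Individual clones also grow unequally, so allelic marks that differ between clones and average out in blood could emerge as apparent allele-specific methylation. Would expanding both populations cancel this? Not reliably, because LFA-1 contributes to adhesion and costimulation. The same culture could stimulate revertant and deficient cells differently, and beads would not remove clonal selection. The healthy donor has no deficient population with which to measure that effect.

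Is two million cells really the requirement, then? It is a standard submission, whereas the instrument needs a sufficient library of native DNA. At about six picograms per cell, the sorted revertants contain 600 to 900 nanograms before extraction losses. That is plausibly enough for a low-input, amplification-free long-read library, although coverage per allele may suffer. Amplification would erase the methylation.

Nor are all CD18-negative cells a suitable comparator. They include naive T cells and other lineages, whose methylation would swamp the difference of interest. Even memory cells differ by subset, so the deficient sample should mirror the revertants in CD4/CD8 and memory composition.

Before the single draw, have the core run its low-input native protocol on about 100,000 sorted healthy memory T cells. If coverage supports phased methylation calls, proceed on that basis. If it falls short, move to a provider that can handle this input, accepting regional rather than single-site comparisons if necessary.

Prepare both patient samples by sorting directly from the fresh blood into CD18-positive and subset-matched CD18-negative memory T cells. Snap-freeze similar numbers without culture, and process the donor alongside in the same way.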